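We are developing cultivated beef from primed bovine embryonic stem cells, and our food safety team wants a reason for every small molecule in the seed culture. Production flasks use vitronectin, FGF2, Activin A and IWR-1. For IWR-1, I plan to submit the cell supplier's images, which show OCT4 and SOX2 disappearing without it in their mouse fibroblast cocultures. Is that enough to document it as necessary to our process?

No, because the supplier's dishes contained a second cell type that your flasks lack. IWR-1 appears to offset WNT from the fibroblasts, although that source is inferred. With your coating and growth factors, bovine cells can go at least four passages without it and still express OCT4 and SOX2, as long as WNT is not switched on. Experience elsewhere is mixed, so base the submission on your own test.

At bench scale, prepare production medium without IWR-1 and divide it into four portions. Leave one plain, add 2.5 µM IWR-1 to another, add 3 µM of the WNT agonist CHIR99021 to the third, and put both in the fourth. Maintain two or more adapted lines in each for four to five passages, recording growth and then staining. Reproduce the supplier's feeder withdrawal as a control.

Among the four media, only the agonist by itself should erase the markers. That would mean IWR-1 works but has little to block in your process. If plain medium fails too, retain the inhibitor and look for residual fibroblasts or endogenous WNT.

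A short test cannot establish production stability, so check prolonged expansion, karyotype and differentiation before removing it.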